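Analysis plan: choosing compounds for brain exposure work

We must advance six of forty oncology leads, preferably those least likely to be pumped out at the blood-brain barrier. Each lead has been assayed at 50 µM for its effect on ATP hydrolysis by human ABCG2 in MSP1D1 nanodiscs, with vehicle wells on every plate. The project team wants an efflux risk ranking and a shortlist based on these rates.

No lead will be ranked as low risk because it reduces hydrolysis. Topotecan is transported and stimulates ABCG2 in liposomes, yet slows it in nanodiscs, probably because the loaded pump closes more slowly than the fast-running empty one. Advancing only nonstimulators could therefore select efflux substrates.

We will run topotecan and estrone-3-sulfate on our discs, expecting a fall and a rise, respectively. Candidates will then be retested in proteoliposomes, where their effects may reverse. Because evidence beyond these two controls is thin, direct transport measurements will decide the shortlist.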